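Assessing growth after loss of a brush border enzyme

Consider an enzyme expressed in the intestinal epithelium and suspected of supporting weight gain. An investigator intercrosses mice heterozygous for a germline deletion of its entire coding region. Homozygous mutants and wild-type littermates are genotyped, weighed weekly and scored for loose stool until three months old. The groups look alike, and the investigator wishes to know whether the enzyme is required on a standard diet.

Normal growth calls for caution when deletion depends on Villin-Cre, since some lines leave intact crypts that may sustain the animal. That effect is not seen consistently between laboratories, and users of those lines should check by staining for residual protein. Here, however, the deletion is inherited from both parents. Every cell lacks the gene, so no crypt can escape.

The standard littermate comparison therefore applies. Estimate the differences in growth and stool score, with confidence intervals. If these exclude a meaningful deficit, conclude that the enzyme is dispensable for those outcomes on this diet.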